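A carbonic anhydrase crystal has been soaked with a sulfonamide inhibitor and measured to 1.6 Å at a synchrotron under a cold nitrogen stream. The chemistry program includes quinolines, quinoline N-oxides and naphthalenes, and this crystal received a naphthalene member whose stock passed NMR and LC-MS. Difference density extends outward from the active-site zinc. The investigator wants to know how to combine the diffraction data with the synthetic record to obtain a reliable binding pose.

Start with what is measured. Each intensity is proportional to a squared structure-factor amplitude, which reflects the electron density averaged over many unit cells during exposure. At this resolution, those amplitudes define a pose better than individual bond lengths. Refinement therefore minimizes a target of the form

T = w × (diffraction misfit) + Σ[(d − d₀)/σ]²,

where w weights the data, d is a modeled distance or angle, d₀ its dictionary value and σ its tolerance.

The second term assumes that the dictionary describes the molecule in the crystal. For a quinoline N-oxide this can be false, because oxygen may transfer from ring nitrogen to carbon, apparently during irradiation. Connectivity must then be read from omit density.

Here the ligand is a naphthalene. It has neither a ring nitrogen nor an N-oxide oxygen, so that route is closed and the synthetic record properly supplies d₀.

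The ordinary procedure follows. Generate restraints for the supplied inhibitor, fit it into the difference density, refine, and check residual peaks and zinc coordination. Then deposit it as that compound.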